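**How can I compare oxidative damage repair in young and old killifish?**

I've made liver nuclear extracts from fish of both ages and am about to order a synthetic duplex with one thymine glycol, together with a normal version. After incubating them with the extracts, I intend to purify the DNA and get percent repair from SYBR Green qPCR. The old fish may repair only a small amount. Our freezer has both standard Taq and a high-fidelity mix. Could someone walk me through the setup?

**Best answer:** Two choices matter most. Take the standard, non-proofreading Taq, and make your test primer reach across the thymine glycol by one nucleotide. That means an A opposite the lesion, followed by a final base paired with the lesion's 5′ neighbor on the template.

It sounds as though this would hide the damage, but it should give you a window of roughly five to six cycles, or a background of 2–3%. Stopping several bases early lets more unrepaired DNA through, which hurts when repair is low. The high-fidelity mix would narrow the window to about a cycle, possibly by chewing back the primer.

Then work in this order:

1. Before ordering, include a lesion-free reference region on the damaged strand. Keep the opposite strand from amplifying by blocking its 3′ end and omitting the other primer's site.
2. Calling the lesion 0, get primers ending at −1, 0, +1 and +2. The case for +1 comes from just one sequence context, so run all four on each pure template. Pick whichever separates them most while amplifying normal DNA efficiently.
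3. Program ten cycles stepping from 64 down to 60 °C, followed by thirty at 60 °C. This can bring background to around 1%.
4. Try template amounts from 1 attomole to 1 femtomole. Going lower risks false positives, and going higher brings amplification into the touchdown phase.
5. If the window is still too small, substitute one locked nucleic acid at the primer's 3′ base. Amplification will slow, and a second would almost eliminate it.
6. Carry the normal duplex through the whole procedure. Calculate ΔCt as test minus reference, and ΔΔCt as sample ΔCt minus normal-duplex ΔCt.
7. If efficiency is close to 100%, use f = 2^(−ΔΔCt). Get b the same way from damaged DNA that never met extract. Percent repair is 100 × (f − b)/(1 − b).
8. Mix the two templates in known ratios to confirm that you can distinguish the low levels expected in old fish.

Your numbers will describe how the extracts handle a synthetic substrate, so don't present them as chromosomal repair rates.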